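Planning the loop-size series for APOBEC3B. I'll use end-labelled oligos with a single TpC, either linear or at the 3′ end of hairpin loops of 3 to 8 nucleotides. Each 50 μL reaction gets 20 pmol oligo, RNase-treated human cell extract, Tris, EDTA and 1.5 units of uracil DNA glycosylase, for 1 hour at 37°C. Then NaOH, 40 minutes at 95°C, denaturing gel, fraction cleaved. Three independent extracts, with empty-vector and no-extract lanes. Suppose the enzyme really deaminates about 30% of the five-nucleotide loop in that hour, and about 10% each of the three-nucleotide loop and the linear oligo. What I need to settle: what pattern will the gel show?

This assay was established on unstructured single-stranded DNA, and it assumes that nearly every uracil becomes a break. Uracil DNA glycosylase must flip out the base and grip the neighbouring backbone, which tight loops can hinder. Incomplete excision would make the three-nucleotide loop, especially, look like a poorer deaminase substrate than it is.

The reserve of enzyme is large, however. By a common definition, one unit releases 60 pmol of uracil per minute, giving a nominal capacity of roughly 5,000 pmol in the hour, against only 2 to 6 pmol formed. The rate will be lower at these substrate concentrations, but excision would still have to slow by roughly a hundredfold to distort the pattern substantially. That is conceivable for the tightest loop but not the likeliest outcome. The glycosylase works in EDTA, and the extract may contribute more activity.

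Hairpin stems could also protect abasic sites or hold fragments together, but 40 minutes in hot alkali melts the stems and cleaves those sites, and the denaturing gel separates the fragments.

The gel should therefore show about 30% cleavage for the five-nucleotide loop and about 10% each for the three-nucleotide loop and linear oligo, above the control background. A three-nucleotide loop synthesized with uracil would readily confirm complete conversion.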